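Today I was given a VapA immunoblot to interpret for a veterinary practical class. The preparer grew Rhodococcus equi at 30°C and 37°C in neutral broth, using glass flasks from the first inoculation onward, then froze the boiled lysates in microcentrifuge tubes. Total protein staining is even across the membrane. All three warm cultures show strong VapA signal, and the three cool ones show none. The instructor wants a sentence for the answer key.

Growth in plastic can turn vapA on in a culture meant to be the negative control, so I looked at what held the living cells. It was glass at every growth stage. The freezer tubes held only boiled lysate, which cannot express anything, so no vessel comparison is needed.

Loading is even, and the positive lanes show that detection worked. I can read this blot at face value. The key will say, "VapA production depends on temperature, and under these conditions the protein is detectable at 37°C but not at 30°C."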